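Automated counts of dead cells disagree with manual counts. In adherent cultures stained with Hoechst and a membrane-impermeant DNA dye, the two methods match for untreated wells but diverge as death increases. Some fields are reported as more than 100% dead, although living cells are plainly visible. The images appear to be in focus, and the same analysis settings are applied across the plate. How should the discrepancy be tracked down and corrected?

Most likely, the software counts the two channels independently, and dead cells inflate the numerator or drop out of the denominator. Overlay the detection masks on a few of the worst fields and compare each channel with a manual count to separate these causes:

- Dead nuclei may be missed in Hoechst. Dyes such as PI can quench it, and shrunken nuclei can fail size filters. If dead objects lack a Hoechst mask, lower the intensity and minimum size cutoffs.
- One dead cell may be counted several times. If fragments or debris have their own outlines, increase smoothing, reduce splitting and merge nearby fragments.
- Automatic thresholds may shift even with identical settings. If bright, condensed nuclei cause dim, living ones to be missed, subtract background and use a fixed or bounded threshold.

The lasting fix is to combine both channels into one nuclear mask, then classify each object once by its dead dye intensity, setting the cutoff from untreated and fully killed wells. Check that the formula divides dead by total, rather than by live.

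This caps results at 100% even if errors remain, so validate against manual counts at low, middle and high death before reanalyzing your saved images. If fragments remain inseparable, report live cells per field relative to untreated wells, which also captures losses from detachment.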